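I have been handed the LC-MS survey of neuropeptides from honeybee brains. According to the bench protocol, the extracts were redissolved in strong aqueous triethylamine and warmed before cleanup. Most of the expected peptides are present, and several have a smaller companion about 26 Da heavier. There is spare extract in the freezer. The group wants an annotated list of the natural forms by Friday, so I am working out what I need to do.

Most people would first search for a biological modification, then perhaps repeat with fresh reagent. But even new or distilled triethylamine can carry acetaldehyde, which adds 26.016 Da to N-termini, so the peaks could persist and still be artificial. I will check for that exact shift, with b ions moved and y ions unchanged. Then I will add n-propylamine at 7–9 mol% of the triethylamine and wait 20 minutes at room temperature before dissolving spare extract. Few peptides have been examined this way, so I will run untreated and triethylamine-free portions alongside. Companions confined to untreated reagent stay off my list.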